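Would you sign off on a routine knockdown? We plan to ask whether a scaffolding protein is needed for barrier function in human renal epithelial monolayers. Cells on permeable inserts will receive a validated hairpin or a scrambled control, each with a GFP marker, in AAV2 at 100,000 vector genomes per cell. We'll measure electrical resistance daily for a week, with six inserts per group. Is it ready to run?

Your measurement pools a whole sheet of cells, while the treatment relies on a default carrier to reach them individually. Being widely used doesn't make a carrier efficient in a given cell type, and when most cells are missed, their normal behaviour can mask a real effect in the rest.

AAV2 at that dose reaches only around one renal epithelial cell in ten by 72 hours. Even a perfect hairpin would leave most of your sheet untouched, so resistance might barely move, and you could wrongly call the protein dispensable.

I'd hold the run and start with AAV6, which can label more than 90% of these cells. The advantage has little replication behind it and no established mechanism, so confirm it on your inserts. Apply matching GFP cassettes in AAV6 and AAV2 at 100,000 genomes per cell, and run flow cytometry at 72 hours, gating on untreated cells. If AAV6 leads as expected, package both hairpins in it, and verify protein loss and viability before interpreting resistance.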